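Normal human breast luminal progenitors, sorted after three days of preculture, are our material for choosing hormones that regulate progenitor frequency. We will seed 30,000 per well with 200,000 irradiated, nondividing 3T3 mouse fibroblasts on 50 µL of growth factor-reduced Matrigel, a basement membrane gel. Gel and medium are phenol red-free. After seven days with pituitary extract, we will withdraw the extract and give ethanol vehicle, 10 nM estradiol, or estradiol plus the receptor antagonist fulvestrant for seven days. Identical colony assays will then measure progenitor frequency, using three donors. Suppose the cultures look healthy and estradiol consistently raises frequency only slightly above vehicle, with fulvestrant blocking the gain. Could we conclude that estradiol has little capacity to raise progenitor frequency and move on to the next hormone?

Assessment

A small gain that fulvestrant blocks tells me the estrogen receptor is working, but its size depends on what the vehicle wells are already doing. Hidden estrogen could raise that baseline. Phenol red is absent, however, and the pituitary extract is withdrawn. Substantial residual estrogen should also make the fulvestrant wells fall below vehicle, so I see little reason to blame it.

Donor variation and colony counting add noise, and three donors give an imprecise effect size. Still, each donor serves as her own control in identical assays, and random error is unlikely to turn a large response into a consistently small one.

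The fibroblasts concern me more. At 200,000 against 30,000, they outnumber the progenitors nearly seven to one at seeding. Irradiation stops division, but the cells go on secreting growth factors and matrix, which is why 3T3 feeders support epithelial progenitors so well. Withdrawing the extract leaves that support in place, and the cultures have already had a week of it when estradiol arrives. Estradiol acts in breast epithelium largely by inducing local growth signals such as amphiregulin. If feeders already drive the same downstream pathways, progenitor frequency could be near its ceiling in vehicle, leaving the hormone little to add. That would give healthy cultures and a slight, fulvestrant-sensitive gain, exactly as a weak hormone would.

The feeders might instead be helping to relay the hormone's effect, but every arm contains the same number, so these comparisons cannot reveal their influence in either direction. Any masking could also affect the next hormone tested.

I would not yet conclude that estradiol has little capacity. I am confident that the result would only show a small effect in feeder-rich culture, and I think masking is a substantial risk, although labs' results on it are mixed. Before moving on, repeat the three treatments with and without fibroblasts in the Matrigel stage, using the same donors and unchanged colony assays. If the gain stays slight in viable cultures with a lower baseline, set estradiol aside.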